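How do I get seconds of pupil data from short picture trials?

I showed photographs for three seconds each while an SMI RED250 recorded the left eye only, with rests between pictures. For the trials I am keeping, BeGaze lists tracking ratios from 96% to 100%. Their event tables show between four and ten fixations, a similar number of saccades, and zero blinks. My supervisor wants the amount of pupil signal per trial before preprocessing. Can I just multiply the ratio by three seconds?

Best answer: Yes, for these trials you can. Express the ratio as a fraction and multiply it by the duration. Your lowest value gives 0.96 × 3 = 2.88 seconds, and your highest gives the full three seconds.

The deciding detail is that your event tables contain zero blinks. SMI's ratio becomes misleading when samples carry blink labels, because it does not treat those samples as lost. The detector seems to accept blinks of any length, so an extended dropout can receive that label and leave the ratio almost untouched. In recordings with such events, you have to count valid samples and examine blink durations in the analyzed eye.

You have no blink-labeled time for missing data to hide in. You also recorded just one eye, so the ratio and the event tables describe the same pupil you are analyzing.

Go ahead and calculate the product for each trial, and give your supervisor the median and minimum along with the full list. Label the column as measured time before preprocessing, since any later artifact removal may shorten it.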